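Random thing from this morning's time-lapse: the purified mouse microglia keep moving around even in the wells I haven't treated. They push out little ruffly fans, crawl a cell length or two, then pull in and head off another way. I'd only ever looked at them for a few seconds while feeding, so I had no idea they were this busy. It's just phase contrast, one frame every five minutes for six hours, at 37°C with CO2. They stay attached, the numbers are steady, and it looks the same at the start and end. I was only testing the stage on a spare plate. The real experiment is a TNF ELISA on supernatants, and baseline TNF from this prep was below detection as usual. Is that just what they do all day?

Yes, that's what they do all day. Healthy cultured microglia ruffle, crawl and change direction without any treatment. The fans are lamellipodia, actin-rich sheets they use to move and sample their surroundings. In the healthy brain their cell bodies mostly stay put while fine processes do the exploring, but in a dish, especially with serum, the whole cell tends to wander. They cover so little ground per minute that you'd never notice while feeding.

Movement alone doesn't imply inflammatory activation, and steady numbers, unchanged appearance and undetectable baseline TNF all fit a healthy prep. Go ahead with the ELISA as planned, and keep the movie as a handy reference for what your normal cells look like.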